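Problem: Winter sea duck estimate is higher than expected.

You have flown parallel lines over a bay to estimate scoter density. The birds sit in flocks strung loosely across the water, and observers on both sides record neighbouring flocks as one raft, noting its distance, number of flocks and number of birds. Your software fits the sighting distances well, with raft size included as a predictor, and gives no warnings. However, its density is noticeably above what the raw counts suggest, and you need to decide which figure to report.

Possible cause: Rafts lying across the track get divided between observers, whereas remote ones are entered whole. Records thin out and grow larger with distance even if distance costs you no birds. The software reads this as missed small rafts and compensates. A false detection probability of 0.8 adds 25%, and the size predictor offers no protection.

Check: Sum flocks and birds within distance bands of equal width, for each winter and for all winters together. These sums are unaffected by how flocks were bundled. Plot them beside raft count and mean flocks per raft. Bootstrap whole transects, since one enormous raft can conceal a real decline.

If the sums hold steady: Drop the detection function and treat the level range as a strip. Density is N/(2wL), for N birds inside half-width w along searched length L. Confirm that narrower strips agree.

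If the sums drop too: Reduce w, or fit detection to individual flocks with flock size as a covariate.

Limits: Steady sums suggest even detection only when lines were placed independently of the ducks. Birds may be underwater or overlooked at every distance, so report an index unless you know those rates.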